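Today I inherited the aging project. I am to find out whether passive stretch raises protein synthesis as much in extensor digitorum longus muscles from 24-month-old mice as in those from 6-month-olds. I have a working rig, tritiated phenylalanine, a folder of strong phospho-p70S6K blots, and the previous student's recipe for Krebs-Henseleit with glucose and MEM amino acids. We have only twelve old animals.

My first instinct is to keep the recipe, but those blots only establish signaling. Muscle in that solution can switch on mTOR with no measurable gain in translation. I could spend every old mouse and blame age for a flat result caused by the bath.

So I'll use DMEM with 25 mM glucose. It has more amino acids, plus vitamins, and since the component that matters is unidentified, topping up leucine would be a gamble. The evidence is narrow, and a small response in buffer remains possible. I'll therefore start with young animals, make sure incorporation goes up, and use the size and scatter of that increase to judge whether twelve is enough.

Each muscle goes into DMEM at 37 °C, gassed with 95% O₂/5% CO₂, at optimal length (roughly 13.5 mN passive tension). After 30 minutes of settling, it gets 90 minutes of intermittent 15% stretch, while controls stay at optimal length. I'll change the medium every half hour.

The final half hour's medium needs 10 µCi/mL ³H-phenylalanine and 2.7 mM phenylalanine, which means adding 2.3 mM to DMEM's own 0.4. I must keep some for counting.

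Then come three ice-cold PBS rinses, homogenization in 10% trichloroacetic acid, at least five pellet washes, and an hour in 0.15 M NaOH at 55 °C. After counting and assaying protein, my rate is (cpm/mg protein) ÷ (medium cpm/nmol phenylalanine × 0.5 h).

The inherited blots won't transfer to a new medium. I'll repeat p70S6K Thr389 and 4E-BP1 Ser64 in DMEM, checking that 150 nM rapamycin eliminates both responses. Total 4E-BP1 gets its own plot, because a drop would inflate the ratio. If only the blots respond, I revisit the bath before touching the old cohort.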